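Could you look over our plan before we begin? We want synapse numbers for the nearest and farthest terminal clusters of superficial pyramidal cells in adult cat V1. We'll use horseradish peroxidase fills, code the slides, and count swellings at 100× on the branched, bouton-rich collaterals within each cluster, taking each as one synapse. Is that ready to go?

You're letting a shape stand for a synapse, so I checked whether anything else could supply that shape. Pollen counters face this when stained blobs beside the grains pass for extra viable pollen.

That sort of overcount needs a mimic in the region being scored. On these axons, the mimics sit along the straight segments linking clusters, where roughly half of the swellings have mitochondria but no vesicles, and counts need multiplying by 0.55. Your count never enters those segments. Within the clusters of these cells, almost every bouton forms a synapse, so go ahead as written, at one synapse per swelling.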